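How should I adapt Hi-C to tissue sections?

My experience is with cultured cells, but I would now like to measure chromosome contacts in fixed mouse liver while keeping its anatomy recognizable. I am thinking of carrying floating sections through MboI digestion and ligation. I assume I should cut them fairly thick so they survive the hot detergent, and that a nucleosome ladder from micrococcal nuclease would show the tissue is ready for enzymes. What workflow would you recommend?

Set the vibratome to 8–10 µm. That matters most, because restriction digestion in floating fixed liver is poor once you go much past 10 µm. You do not need extra thickness for strength, as these thin sections come through the hot detergent and everything after it.

Also, don't let the ladder choose your thickness. Clear nucleosomal bands are a sign of suitable fixation, but micrococcal nuclease gives them even in 50 µm sections that MboI digests badly.

Begin by fixing small pieces of liver for 4 h in 1% paraformaldehyde at 17°C, and stop the fixation with glycine. Resist shortening this, because below 3 h the tissue is too soft for good sections. Do the cutting in ice-cold PBS.

Next, lyse the sections in a buffer with 0.2% Tween-20 for 20 min on ice. Move on to 1.2% SDS at 65°C and leave them for a complete hour, since you will get poorer digestion with less. Follow that with 15 min at 37°C in 1% Triton X-100, then add MboI and leave it overnight at 37°C.

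In the morning, take a sample, reverse its crosslinks and run the DNA next to a no-enzyme control. You want to see the large DNA converted to a smear of smaller fragments. This is the gel that tells you about digestion.

Allow 2 h at 37°C for the biotin fill-in and 8 h at 25°C for ligation. Using both extended times improves ligation, and the DNA should return to a tight band high on the gel. Any staining or microdissection comes afterward. For whole liver sections, expect valid pairs to approach nine-tenths of the deduplicated total.

Build your workflow around 8–10 µm sections, and use the MboI digest as your quality check.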